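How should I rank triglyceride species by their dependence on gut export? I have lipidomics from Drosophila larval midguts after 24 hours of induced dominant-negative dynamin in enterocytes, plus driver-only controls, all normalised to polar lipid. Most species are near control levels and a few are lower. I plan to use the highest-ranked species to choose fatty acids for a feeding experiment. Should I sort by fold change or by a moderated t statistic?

Collect earlier samples before ranking anything. With dynamin blocked, the gut loads with droplets over 3 to 6 hours, but they are strongly reduced by 24. Uptake may fail as well, although that is untested. Your flat or lowered species could thus have been retained and then lost, and neither statistic can reveal that. Repeat with about 6 hours of induction, treating controls identically, and confirm loading in siblings with Nile red, since diet and stage may shift the timing. Rank species by their increase in those samples, then choose your fatty acids.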